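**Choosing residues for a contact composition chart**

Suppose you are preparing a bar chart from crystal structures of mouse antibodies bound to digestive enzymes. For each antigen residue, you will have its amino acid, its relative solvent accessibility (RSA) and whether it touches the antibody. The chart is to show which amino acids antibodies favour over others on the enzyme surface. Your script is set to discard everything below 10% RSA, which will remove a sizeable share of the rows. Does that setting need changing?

**When the setting causes trouble.** Discarding buried residues hurts when the resulting log ratios are summed over spatial neighbourhoods to rank every residue of an antigen. On chains from antibody-bound structures, a 10% cutoff costs nearly a tenth of all-residue AUC with propensities alone, and a separate exposure term wins back only part of that. Such a predictor needs all non-epitope residues in its background.

**Diagnosis.** Your chart compares contacts with the rest of the surface, so the script is selecting the right population. Restoring the core would make amino acids such as leucine look disfavoured simply for being out of reach so often.

**Action.**

1. Apply the same RSA cutoff to contact and non-contact residues.
2. Calculate each amino acid's frequency within each group.
3. Plot the log of contact frequency divided by non-contact frequency. Positive bars indicate enrichment over the remaining surface.
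4. Obtain intervals by resampling whole enzyme families, since related structures are not independent.

Leave the cutoff in place and state it in the legend.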